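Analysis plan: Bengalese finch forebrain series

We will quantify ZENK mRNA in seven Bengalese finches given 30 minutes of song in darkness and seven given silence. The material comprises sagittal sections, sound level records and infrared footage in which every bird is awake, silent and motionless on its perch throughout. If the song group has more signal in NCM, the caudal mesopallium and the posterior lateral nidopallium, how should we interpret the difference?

The usual analysis compares song with silence, and it misleads when playback makes birds hop, because hopping induces ZENK too, including beside the song nuclei. Our footage shows both groups equally awake, silent and still, so movement cannot account for a difference between them. That holds even for the posterior lateral nidopallium, parts of which respond to both movement and sound. We will therefore compare all seven listeners with all seven controls, without exclusions, and report each region with a reliable increase as responsive to hearing.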